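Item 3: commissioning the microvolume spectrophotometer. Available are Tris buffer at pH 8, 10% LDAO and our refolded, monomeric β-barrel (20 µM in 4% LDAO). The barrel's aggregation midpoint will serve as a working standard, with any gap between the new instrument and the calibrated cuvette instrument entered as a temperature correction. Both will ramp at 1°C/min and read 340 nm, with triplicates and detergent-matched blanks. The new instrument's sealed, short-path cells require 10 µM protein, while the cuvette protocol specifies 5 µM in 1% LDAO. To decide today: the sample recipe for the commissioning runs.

Diluting the stock fourfold with Tris gives 5 µM protein in 1% LDAO, exactly the cuvette recipe. Diluting it twofold gives the required 10 µM, but in 2% LDAO. Nothing on the bench can lower that to 1% without also diluting the protein.

Does the difference matter when the detergent-to-protein ratio is unchanged? LDAO keeps the barrel soluble, but it also forms the environment in which the protein unfolds and aggregates. Both recipes are far above the critical micelle concentration, so protein per micelle is similar, and the midpoints might be close. However, doubling both concentrations can change encounter rates and aggregate growth. During a ramp, irreversible aggregation that proceeds faster appears at a lower temperature. Extra detergent might offset this, but there is no assurance of exact cancellation, and any remainder would be recorded as a thermometer error.

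Would blanks or triplicates catch it? Blanks remove the detergent's optical contribution while leaving its effect on the protein, and replicates would reproduce the bias. Topping up the cuvette sample to 2% LDAO would match detergent but leave both protein concentration and ratio unequal.

Which constraint can move? The new cells require 10 µM, whereas the cuvette's temperature calibration does not depend on its usual recipe. Both can therefore receive the same mixture. Tris loses pH on heating, but would do so equally at matched ramps, and sealing limits evaporation from the small cells.

The longer cuvette path leaves one risk. At 340 nm the signal is turbidity, and twice the usual protein could exceed the linear range, distorting the midpoint. See whether the first cuvette trace stays within that range. If so, continue, and if not, run the triplicates in a shorter-path cuvette.

For today's minutes, mix the stock 1:1 with Tris to make one batch of 10 µM protein in 2% LDAO, and run it on both instruments against 2% LDAO blanks, taking the correction only from those runs.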